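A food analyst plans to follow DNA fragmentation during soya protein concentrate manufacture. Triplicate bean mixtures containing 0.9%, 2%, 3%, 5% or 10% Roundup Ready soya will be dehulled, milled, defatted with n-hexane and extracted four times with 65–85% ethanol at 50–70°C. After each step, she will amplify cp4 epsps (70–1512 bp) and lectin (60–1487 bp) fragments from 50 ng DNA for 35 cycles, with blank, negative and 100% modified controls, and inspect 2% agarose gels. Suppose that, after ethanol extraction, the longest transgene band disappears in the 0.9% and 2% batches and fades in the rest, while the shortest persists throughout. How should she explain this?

I'll start with how many templates each tube holds. A haploid soya genome weighs roughly 1.1 to 1.2 pg, so 50 ng contains about 43,000 copies. With one insert per haploid modified genome, that gives roughly 400 transgene copies at 0.9%, 900 at 2%, 1,300 at 3% and 4,300 at 10%.

Only copies unbroken across the whole target can amplify. If processing left one break per 500 bases, as an illustration, about 5% of 1512 bp targets would survive, against 87% of 70 bp targets. That leaves around 20, 45, 65 and 215 long templates in those batches, but hundreds of short ones even at 0.9%.

Could scarcity then decide which bands vanish? A visible band needs a few nanograms, or roughly three billion long molecules. At a plausible 1.6 to 1.7-fold gain per cycle, 35 cycles requires about 25 to 200 starting copies. The batches straddle that limit, so their elevenfold range of starting template is ample to produce the pattern with identical damage. Meanwhile, the efficient short reaction may approach its plateau, so a steady band can conceal some loss.

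I also wonder about inhibitors carried over from the concentrate, since they can affect long products first. DNA purification should remove the process ethanol, and hot extraction makes damage plausible, so I rank inhibition lower. Spiking a small amount of intact modified DNA into a processed extract would check it.

She should report that the hot ethanol stage partly fragmented the DNA, probably to a similar extent in every batch, and that intact long targets fell below detection first where the transgene was scarcest. The result does not show greater degradation at low GM content, or that the transgene is more fragile than lectin. The 1487 bp lectin band should behave alike across batches, and diluting the processed 10% DNA to 0.9% with processed conventional DNA should make its long transgene band disappear too. The short target remains suitable for detection.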